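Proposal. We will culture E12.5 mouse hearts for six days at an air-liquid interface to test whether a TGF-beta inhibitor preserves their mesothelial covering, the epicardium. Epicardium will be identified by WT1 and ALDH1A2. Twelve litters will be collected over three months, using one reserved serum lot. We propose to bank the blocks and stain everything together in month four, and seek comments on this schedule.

Review. Drift between serum batches would ordinarily concern me over three months, but the reserved lot removes it.

However, the schedule spends every animal before testing whether markers taken from the embryo still work in the dish. Where culture changes expression, staining stops being a dependable census of cells. You could discover in month four that the controls are unscorable, or mistake preserved WT1 expression for preserved epicardium.

Embryonic lungs cultured similarly give grounds for caution. Their WT1, ALDH1A2 and KDR patterns depart from those in vivo without any treatment, although ACTA2, TAGLN, EMCN and POSTN remain recognisable. With the cause unknown, I can't say whether hearts do likewise.

Move one staining run to the start. Fix untreated hearts on days zero, two, four and six, and process them with uncultured E14.5 heart. A usable marker should reproducibly outline independent controls scored blind. Commit the remaining litters only at a culture age that passes, or after validating a lineage label, and meanwhile don't count a missing outline as epicardial loss.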